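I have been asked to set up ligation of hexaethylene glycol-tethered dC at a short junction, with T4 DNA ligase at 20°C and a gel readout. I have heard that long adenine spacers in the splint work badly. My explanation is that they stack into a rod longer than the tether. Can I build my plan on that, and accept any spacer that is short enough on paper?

Ordinarily I would fill the gap with any convenient bases and use standard buffer, but both choices can cost me product. Six adenines give about 10 to 40 times less than six thymidines, and 1 mM ATP leaves material stuck as adenylate.

My rod explanation is likely, though it is not established. Adenines staying stacked while thymidines loop out would account for the large gap at six bases. It doesn't account for everything, however. At two bases both should fit, yet thymidines are faster, with adenines nearly catching up by six hours. The spacer may also influence how ligase binds or how the junction sits. I therefore can't treat all spacers that fit as equivalent.

Fortunately, the working recipe doesn't depend on my being right. Two thymidines give around 90% ligation in six hours in this system. I will order that splint and a mismatched control, and use 3.3 µM phosphorylated substrate, 1.25 equivalents each of splint and acceptor, 4 µM ligase and 33 µM ATP.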